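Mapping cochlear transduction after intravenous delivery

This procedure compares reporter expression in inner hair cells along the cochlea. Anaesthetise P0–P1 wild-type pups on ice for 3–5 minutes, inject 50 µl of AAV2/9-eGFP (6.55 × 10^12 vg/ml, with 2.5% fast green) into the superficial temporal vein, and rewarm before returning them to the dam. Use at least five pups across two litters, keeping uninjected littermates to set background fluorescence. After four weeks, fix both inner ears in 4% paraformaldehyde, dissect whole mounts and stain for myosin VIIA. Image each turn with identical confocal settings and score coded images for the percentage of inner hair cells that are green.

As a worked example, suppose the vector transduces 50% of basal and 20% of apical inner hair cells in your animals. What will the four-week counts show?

The counts will show about 50% green inner hair cells at the base and about 20% at the apex, with some scatter between pups. The middle turn will probably fall between them, and uninjected littermates will show only background fluorescence.

Four weeks is ample for eGFP to accumulate. Hair cells do not divide, so the largely episomal vector genomes are not diluted, and cells transduced at birth remain labelled. Myosin VIIA identifies hair cells whether or not they are green, providing the denominator, while fixed settings and coded images keep the turns comparable.

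Could the injection, the dose of about 3.3 × 10^11 genomes per pup, or eGFP itself damage the cochlea and distort the counts? To reduce 50% to 40%, for example, a third of the green cells would have to die while their unlabelled neighbours survived. That is unlikely here. Intravenous delivery leaves the cochlea physically undisturbed, only a small fraction of the dose reaches it, and hair cells generally tolerate eGFP well over this period. Inner hair cells also form a single regular row, so loss on that scale would be obvious as gaps in the myosin VIIA images already being scored. A change in hearing without cell loss would not alter which cells are green.

Report the mean and spread for each turn, treating each pup as one replicate. The expected result is a gradient with roughly 2.5-fold higher transduction at the base.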